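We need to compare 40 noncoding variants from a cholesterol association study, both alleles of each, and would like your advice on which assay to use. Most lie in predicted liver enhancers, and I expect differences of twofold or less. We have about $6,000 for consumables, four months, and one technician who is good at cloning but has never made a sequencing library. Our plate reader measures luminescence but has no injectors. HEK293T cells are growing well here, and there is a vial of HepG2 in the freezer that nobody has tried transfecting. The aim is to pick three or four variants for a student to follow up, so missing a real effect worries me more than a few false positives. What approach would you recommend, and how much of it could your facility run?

I would use a 96-well dual-luciferase assay in HepG2. Eighty constructs suit your technician's skills, whereas a massively parallel reporter assay adds library preparation and analysis for little gain at this scale. HEK293T lacks key liver transcription factors, so it risks exactly the false negatives you fear.

Center each variant in a 300 to 500 bp fragment upstream of a minimal promoter, as in pGL4.23. Synthesize both alleles, or amplify one and mutagenize it, and sequence every insert. A glow reagent such as Dual-Glo needs no injectors. Allow roughly $3,000 for constructs, $2,000 for assays and $1,000 for retesting, subject to quotes.

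Thaw the HepG2 now, check for mycoplasma and optimize transfection while cloning. Start with 20,000 well-dispersed cells, 100 ng reporter, 5 ng Renilla plasmid and Lipofectamine 3000 per well, reading in white plates at 48 hours. The SORT1 variant rs12740374 makes a good positive control. If transfection stays poor, try reverse transfection or Huh7 cells.

Allow six weeks for cloning, five for screening and the rest for confirmation. Run four wells per allele on three separate days, with each pair on the same plate alongside empty vector. Rank by effect size and consistency instead of a strict significance cutoff, then retest the top eight to ten with fresh DNA, since preparation quality alone can mimic a small allelic effect. Use liver eQTL and chromatin data to break ties, and treat fragments with no enhancer activity as inconclusive.

I can't commit a facility to any of this, but it is all feasible in your lab. The parts most worth a core's quote are plasmid preparation, sequence verification and automated plate dispensing.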